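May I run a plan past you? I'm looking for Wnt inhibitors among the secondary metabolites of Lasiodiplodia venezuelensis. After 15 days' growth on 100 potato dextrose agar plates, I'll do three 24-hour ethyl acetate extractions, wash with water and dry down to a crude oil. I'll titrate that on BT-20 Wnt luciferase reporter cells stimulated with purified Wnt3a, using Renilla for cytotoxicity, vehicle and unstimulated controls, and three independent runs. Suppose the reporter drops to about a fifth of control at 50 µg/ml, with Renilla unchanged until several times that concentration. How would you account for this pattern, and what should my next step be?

An 80% fall in the reporter with Renilla intact argues against cell death or a general shutdown of transcription and translation. The several-fold gap before Renilla drops gives you a useful window, and the unstimulated wells will show how much of the Wnt3a-induced signal has been removed.

Ethyl acetate will bring fungal lipids along, so could those be responsible? If free fatty acids made up a tenth of the oil, they would be at roughly 20 µM, and largely bound to albumin if your medium contains serum. Gross membrane disruption should also pull Renilla down. A lipid would therefore have to act fairly selectively, for instance on Wnt3a or firefly luciferase. That is possible, as it is for any constituent of a crude extract, but it wouldn't alter your next move, because fractionation will separate the bulk fats and show where the activity goes.

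I'd read the pattern as a good preliminary hit, most simply explained by one or more metabolites inhibiting Wnt signalling at non-toxic concentrations. Since you supply the ligand, that would be at or downstream of its interaction with the receptor, rather than at Wnt secretion.

Your next step is bioassay-guided fractionation. Separate the oil by reversed-phase chromatography, titrate the fractions with the same two readouts, and identify the active components by LC-MS and NMR. Then confirm them in the usual way against constitutive firefly luciferase and endogenous AXIN2 expression.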